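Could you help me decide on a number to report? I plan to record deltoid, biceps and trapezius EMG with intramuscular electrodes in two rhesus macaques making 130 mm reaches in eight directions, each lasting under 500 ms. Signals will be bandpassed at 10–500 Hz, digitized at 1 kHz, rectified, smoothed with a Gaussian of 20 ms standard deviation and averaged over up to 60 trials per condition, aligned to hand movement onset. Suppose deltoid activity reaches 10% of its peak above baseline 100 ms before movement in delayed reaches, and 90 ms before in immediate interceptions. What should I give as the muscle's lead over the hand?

Let's imagine that we report 100 ms, the traces look clean in both monkeys, and the true lead turns out to be much shorter. Which step could have moved every trace without our noticing? Smoothing is the obvious candidate, because a symmetric Gaussian spreads activity backwards in time.

We can bound that effect. For an instantaneous step, the smoothed trace reaches 10% about 1.28 standard deviations early, or 26 ms. A very brief spike would shift further, but trial-averaged deltoid activity in a reach usually builds over something like 50–100 ms. For linear ramps of those durations, the crossing advances by roughly 12 and 6 ms, respectively. Such broad bursts also keep most of their height and shape. We would need a shift of several tens of milliseconds to change the picture, and we probably have about ten.

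Next we look at alignment. If the lead varies between trials, the earliest bursts pull the foot of the average forwards, and a hand speed threshold is always crossed slightly after motion begins. With brisk, practised reaches, we would roughly expect another 10–20 ms from these together. That matters if we claim to have measured the electromechanical delay itself, but our quantity is the interval between two defined events, so we simply state the definitions. The same effects could differ slightly between tasks, which is a reason not to make much of a 10 ms gap.

So we report that deltoid activity leads hand movement by about 90–100 ms, with 100 ms for delayed reaches and 90 ms for interceptions. Alongside that, we specify the 10% threshold on the trial average, the 20 ms Gaussian and the hand onset criterion. We need no correction for smoothing, and we describe the lead as similar in the two tasks.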